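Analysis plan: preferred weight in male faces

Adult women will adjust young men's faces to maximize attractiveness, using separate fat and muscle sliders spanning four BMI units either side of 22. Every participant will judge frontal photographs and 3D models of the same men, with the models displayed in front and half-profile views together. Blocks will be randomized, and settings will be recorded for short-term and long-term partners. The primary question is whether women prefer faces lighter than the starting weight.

The faces appear in two formats, and these may answer the primary question differently. Two-view 3D tends to yield settings around one and a half BMI units above frontal photographs. A grand mean could therefore imply a general preference for leanness that belongs only to the photographs.

For each slider, we will calculate each participant's mean in each format and test the formats separately against 22. We will estimate the offset as the average within-participant difference, 3D minus photograph, with a confidence interval. We will claim a preference for slimming across formats only if both show it.

Partner context will be tested within formats, followed by the context-by-format interaction. Where a mean lies near 22, we will inspect trial distributions and confirm that the transform is visible, since indifferent responses also average to the midpoint.

The anticipated offset has a narrow evidence base, so our own estimate will take precedence. This design cannot separate viewpoint from rendering or establish which format better represents everyday preferences.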